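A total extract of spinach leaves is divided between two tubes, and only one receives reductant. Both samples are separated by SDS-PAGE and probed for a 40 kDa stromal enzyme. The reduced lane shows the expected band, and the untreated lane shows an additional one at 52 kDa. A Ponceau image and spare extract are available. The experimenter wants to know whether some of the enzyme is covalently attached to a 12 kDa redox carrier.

First overlay the antibody signal on the Ponceau image, and provisionally assign any band matching the Rubisco large subunit (RbcL) to background. The reason follows from how the signal arises.

At any position, signal S equals target signal T plus background B. The difference between lanes at 52 kDa is therefore:

S(unreduced) − S(reduced) = [T(unreduced) − T(reduced)] + [B(unreduced) − B(reduced)].

Reading this difference as a complex assumes that the background bracket is zero. However, RbcL is so abundant at 50–55 kDa that even weak binding is visible, and that binding can increase without reductant. The background bracket alone can then produce the band, regardless of whether 40 plus 12 fits.

To separate the terms, set T to zero by running an unreduced knockout extract. A persisting band is off-target. Lacking a knockout, lower B by depleting Rubisco, or look for it with preimmune serum and secondary antibody alone on unreduced lanes.

The size and mechanism of the effect are not established, so no standard correction exists. A true complex could also comigrate, and only controls can distinguish it.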